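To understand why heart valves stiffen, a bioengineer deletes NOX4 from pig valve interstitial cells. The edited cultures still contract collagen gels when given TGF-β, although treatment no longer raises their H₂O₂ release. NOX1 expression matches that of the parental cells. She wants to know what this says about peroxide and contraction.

Compare absolute H₂O₂/(mg protein × hours) across genotypes, treated and untreated, before interpreting contraction. Treated output equals baseline plus induced output, so losing the second term says nothing about the first. Baseline, in turn, reflects enzyme amount multiplied by activity per enzyme, which partners control. Constant NOX1 can therefore support a higher baseline after NOX4 deletion, accompanied by more of their common subunit, p22phox.

Blot the partners, then knock NOX1 down transiently in the edited cultures. Reduced peroxide and contraction together point to compensation. Laboratories disagree about this effect, so test it in valve cells.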